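A targeting antibody is meant to deliver cargo only to cells bearing its receptor. Yet a short antigen peptide coupled to it can itself bind mouse dendritic cells, through an unidentified partner, so the conjugate reaches cells lacking the receptor. Knowing what a protein binds does not tell you how its modified form behaves.

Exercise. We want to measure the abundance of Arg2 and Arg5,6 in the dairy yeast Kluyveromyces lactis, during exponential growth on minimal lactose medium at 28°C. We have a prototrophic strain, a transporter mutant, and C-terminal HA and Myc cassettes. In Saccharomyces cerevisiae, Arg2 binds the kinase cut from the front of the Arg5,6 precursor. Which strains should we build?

Solution. This job could put two foreign pieces into one enzyme assembly. Such pieces can make or obstruct contacts absent from any interaction map. Trusting the untagged kinase is like trusting the antibody's receptor specificity, although here the risk is lost function, so the check is growth instead of binding competition. A double-tagged strain might report the protein levels of starving cells.

In S. cerevisiae, individually harmless C-terminal tags on Arg2 and Arg5,6 can together create an arginine requirement, although cleavage should leave Arg2's partner untagged. They probably disturb a larger assembly, and the failing pair varies with genotype. In K. lactis this is only a suspicion. Since abundance can be measured separately, build single-tagged strains in both backgrounds. Spot washed cells in tenfold dilutions from OD 0.5 beside untagged controls, on minimal medium with and without 1 mM arginine. Include any double-tagged strain you hope to use, and accept it only if it matches its controls without the supplement.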